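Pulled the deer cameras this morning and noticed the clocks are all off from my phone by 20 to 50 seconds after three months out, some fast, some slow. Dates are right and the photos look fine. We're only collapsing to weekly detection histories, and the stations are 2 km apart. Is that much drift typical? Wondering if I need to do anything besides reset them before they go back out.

Yes, that's typical, and resetting them is all you need to do. Trail cameras keep time with inexpensive quartz crystals, each of which runs slightly fast or slow depending on manufacturing tolerance and temperature. Yours are drifting by roughly 0.2 to 0.6 seconds a day, which is good for equipment left outdoors.

The data you've just collected can be used without correction. A photo would have to fall within 50 seconds of the boundary between two weeks to land in the wrong one, and even then it would only matter if it changed whether a week had any deer detections. With stations 2 km apart and weekly histories, nothing in your analysis depends on the cameras agreeing to the second.

Before they go back out, a quick routine will cover it:

1. Change the batteries first, since some models lose their clock settings when the power is removed.

2. Set every camera from the same phone, using the same time convention as your last deployment. If the menu only accepts hours and minutes, confirm the setting as the phone rolls over to the next minute.

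3. Once each camera is mounted, trigger a photo of yourself holding a card with the station name, date and time. That confirms it's firing and gives you a clock check stored with the images.

At this rate, even a full year in the field would leave them only about one to three and a half minutes out, so resetting at your normal service visits is plenty.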